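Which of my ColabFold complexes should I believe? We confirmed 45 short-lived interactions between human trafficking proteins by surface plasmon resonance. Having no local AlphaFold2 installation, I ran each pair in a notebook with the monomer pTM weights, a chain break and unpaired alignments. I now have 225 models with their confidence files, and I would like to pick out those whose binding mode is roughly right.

These models come from a network trained to fold single chains. When docking fails, it usually still folds both partners and often leaves them barely touching. Mean pLDDT therefore stays high, while interface energy tends to expose the failure, more reliably than even pTM or interface pLDDT.

First run Rosetta FastRelax so that clashes cannot swamp the energy. Constrain backbone and side chains to their starting coordinates, with ramping off. Include input side chains, -ex1 and -ex2, hydrogen optimisation and His/Asn/Gln flips.

Then run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. About −16 Rosetta units or lower suggests a correct pose. A pTM above 0.8 adds support, but middling confidence alone is no reason to drop a model with good energy.

This sorts a pool of known binders and may not find each pair's best model. Labs report mixed results, so try it on similar solved complexes, refit the cutoff, and check that energy still beats interface area once contact-free models are removed.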